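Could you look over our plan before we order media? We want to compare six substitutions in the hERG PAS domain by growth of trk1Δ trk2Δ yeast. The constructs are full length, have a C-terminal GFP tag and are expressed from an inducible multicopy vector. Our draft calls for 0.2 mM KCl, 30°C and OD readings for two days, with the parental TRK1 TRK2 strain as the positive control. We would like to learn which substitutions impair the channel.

Plan on about 7.5 mM KCl, and confirm that figure by titration before testing any substitutions. Full-length hERG can rescue at roughly 5–10 mM, whereas at 0.2 mM you should expect no growth from good or bad alleles. Submillimolar selection suits efficient uptake proteins. hERG brings in little potassium, probably because the strongly negative yeast membrane seldom lets it open, so it helps only when the host can almost grow unaided. Not every lab gets the same outcome, which is why you need your own check.

First, make unmutated hERG and empty vector your controls. The parental strain thrives on trace potassium and would look fine in a medium useless for this assay. The GFP tag is unlikely to affect rescue.

Next, grow both controls with 100 mM KCl and wash them well to prevent carryover. Start them at OD 0.05 in inducing medium, buffered to pH 6.0 without potassium, containing 0, 1, 2, 5, 7.5, 10, 15, 20, 30 or 100 mM KCl. Use the same base as in the final experiment, because its ammonium, pH and contaminating potassium affect where growth begins. Read for four to five days at room temperature, and verify rescue at 30°C before switching to it.

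Then fit ln(blank-corrected OD) against time to get each growth rate, and calculate the hERG rate minus the vector rate. Keep the concentration where that gap is widest and reproducible, with the vector still almost flat. Should neither control grow under selection despite growing at 100 mM, go higher. Should both grow, go lower.

Finally, run your six mutants beside both controls at the chosen level. Add a known inactive allele, since the assay's ability to separate variants still needs demonstrating. Grow everything at 100 mM as well, where a lagging strain points to toxicity or a poor culture.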